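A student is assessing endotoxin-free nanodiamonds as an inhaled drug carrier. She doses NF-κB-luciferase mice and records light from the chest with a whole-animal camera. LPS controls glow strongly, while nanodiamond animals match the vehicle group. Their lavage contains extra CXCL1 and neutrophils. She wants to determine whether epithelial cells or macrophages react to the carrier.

**Does the dark image exclude either population?**

It excludes neither. Mild sterile activation may fall below a reporter's detection limit, and LPS tests only strong activation.

**What should she measure to find out?**

She should purify both populations and run qPCR for targets including Cxcl1, Cxcl5, Tnf and Nfkbia. Induction is 2^(−ΔΔCt), normalised to Actb and Hprt and compared with the same cells from vehicle mice.

**Which result decides?**

A population responds if several targets rise consistently across at least four independent preparations. No accompanying light signal is required.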